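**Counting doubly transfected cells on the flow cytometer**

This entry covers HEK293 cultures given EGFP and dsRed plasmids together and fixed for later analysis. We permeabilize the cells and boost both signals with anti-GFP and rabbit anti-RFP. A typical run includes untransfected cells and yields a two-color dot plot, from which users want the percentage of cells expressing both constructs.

Run fully stained EGFP-only cells before accepting any double-positive percentage.

1. Give them every antibody, because some rabbit anti-RFP antibodies also recognize EGFP. Evidence is limited, so test yours.
2. Inspect red signal at all green intensities, because cross-reaction can shift nearly every green event into the double-positive quadrant. Untransfected and dsRed-only tubes would still look correct.
3. If red appears and omitting anti-RFP removes it, replace that antibody and retest, because compensation is meant for spectral spillover.
4. Gate so that EGFP-only cells are red-negative and dsRed-only cells remain positive, which preserves real signal.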